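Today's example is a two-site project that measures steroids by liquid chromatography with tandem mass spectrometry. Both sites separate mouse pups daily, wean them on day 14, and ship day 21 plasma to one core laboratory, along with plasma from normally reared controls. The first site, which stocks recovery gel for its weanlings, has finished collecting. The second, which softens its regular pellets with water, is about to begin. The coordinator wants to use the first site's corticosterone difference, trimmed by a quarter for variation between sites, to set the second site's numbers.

Would you approve that? A mass spectrometer measures corticosterone very specifically, but the concentration was set in the animal, and these animals eat different things. If that gel is low in protein and lacks vitamins, it can hold back growth and push corticosterone up. On softened complete pellets, expect both to sit near control values. You can trim a quarter off the estimate and still be planning for an effect that is absent.

So read the composition sheet, and have both sites adopt one feeding regimen. Choose pellets if you want adequate nutrition, and consider stress reactivity as your outcome. If you choose gel, set humane growth endpoints and call it separation plus nutritional stress, because malnutrition may contribute.

The evidence here is narrow, so pilot several separated litters on each candidate food against controls. From the chosen food's pilot, divide the standard deviation of litter means by the difference, square that, and multiply by 16. That gives approximate litters per group for 80% power at the two-sided 5% level. If the difference is near zero, rethink the food or the outcome.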